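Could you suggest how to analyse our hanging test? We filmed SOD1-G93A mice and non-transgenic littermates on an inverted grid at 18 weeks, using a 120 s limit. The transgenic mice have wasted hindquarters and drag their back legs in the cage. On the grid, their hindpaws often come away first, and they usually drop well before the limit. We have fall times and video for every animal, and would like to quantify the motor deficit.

Hanging by the forelimbs can be a sign of ability when mice are strong and differ mainly in coordination, because healthy climbers let go while ataxic animals cling. Your mice have wasted, dragging hindlimbs, so their dangling can be read in the ordinary way, as lost grip.

Use latency to fall as the main outcome. Plot Kaplan-Meier curves with one time per mouse, censor those still hanging at 120 s, and compare genotypes with a log-rank test. A blinded observer can record hindpaw grip loss as supporting evidence of weakness.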